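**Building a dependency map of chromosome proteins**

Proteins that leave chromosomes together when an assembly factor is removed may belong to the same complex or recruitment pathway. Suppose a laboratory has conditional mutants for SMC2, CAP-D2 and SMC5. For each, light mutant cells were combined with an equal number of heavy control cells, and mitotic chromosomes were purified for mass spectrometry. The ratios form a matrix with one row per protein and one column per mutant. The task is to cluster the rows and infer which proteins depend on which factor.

Before clustering, establish that each column compares equal amounts of chromosomes. Equal cell numbers do not guarantee this. Condensin loss appears to weaken chromosomes, so that roughly half may disappear during purification relative to the control. Unrelated chromosomal proteins then fall together and form a convincing but false condensin-dependent cluster. Dividing the column by histone H4 may merely exchange one artifact for another, since contaminants that do not track chromosome yield can emerge as an enriched cluster.

Measure pilot DNA yields per mitotic cell for every mutant. Columns with recovery comparable to the control, as expected for SMC5, can stay. A low yield with an unchanged micrococcal nuclease ladder suggests lost chromosomes, and that column should be generated again.

1. Deplete only as long as a mitotic index near 80% remains attainable, tolerating partial depletion to limit contaminating nuclei.
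2. Isolate mutant and control chromosomes independently by an identical procedure. Use additional mutant cells, and pool about three isolations of each.
3. Quantify DNA in the purified pools with PicoGreen, in its linear range and ahead of SDS addition.
4. Unite equal DNA masses for all further processing. A pool of concentration c contributes a volume m/c, where the scarcer pool limits the mass m. The validity of the map depends chiefly on this matching.
5. Provided all core histone ratios lie near unity, enter log2(R_protein/R_H4) in the matrix, with R as mutant/control. Otherwise, revisit the DNA assay and consider a true histone change before adopting H4 as the reference.

Express the retained columns on the same scale, check that each depleted subunit's partners fall selectively, and then cluster. Separate isolation adds unshared error, so weak links require support from independent pools. The case for fragility is indirect and limited to condensin in one cell line, which is why each mutant needs its own yield check. Finally, the map represents only chromosomes that withstand purification, and its central dependencies should be confirmed by microscopy of intact cells.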